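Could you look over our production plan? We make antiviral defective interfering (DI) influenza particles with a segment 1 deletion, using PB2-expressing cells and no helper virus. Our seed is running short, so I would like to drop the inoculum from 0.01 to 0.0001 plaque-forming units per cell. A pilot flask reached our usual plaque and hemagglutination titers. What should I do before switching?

Measure potency first. Your cells provide PB2, so particles without the DI segment should grow and register in both titers. With a tiny inoculum, co-infection rarely restores the segment early on, and suppression can weaken over tenfold.

1. Produce batches at 0.1, 0.01, 0.001 and 0.0001, harvesting each at its plaque titer peak.
2. Run replicate RT-qPCR on released particles, with a primer across the deletion junction. Divide DI copies by the mean of segments 5 and 8. If those two agree and the ratio drops, suspect segment loss.
3. Check every segment for new deletions by RT-PCR.
4. Most importantly, test interference in cells without PB2, including a challenge multiplicity of 0.01, since a heavy challenge hides differences. Count the released plaque-forming virus on cells without PB2 too.
5. Choose the strongest suppression, supported by DI RNA and titer together.

The evidence is narrow, and segment loss is inferred from bulk RNA. Keep 0.01 provisionally and let your own screen decide.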